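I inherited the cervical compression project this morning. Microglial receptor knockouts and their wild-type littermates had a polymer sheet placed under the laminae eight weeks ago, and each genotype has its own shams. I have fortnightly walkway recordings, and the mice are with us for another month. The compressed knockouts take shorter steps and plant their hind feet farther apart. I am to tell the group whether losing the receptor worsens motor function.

I can't call this weakness yet. The deletion might spare movement while heightening pain, and guarding would then make the abler mice look worse. I'll add von Frey and tail flick tests to every remaining walkway session, shams included. My motor ranking will come from endpoint swim speed, since water unloads the paws, and rotarod, each relative to matched shams. Rod training waits until then in case it acts as rehabilitation. If the knockouts are more sensitive yet perform better, I'll suspect guarding. Evidence for that interpretation is limited, so I'll repeat gait under a non-sedating analgesic.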